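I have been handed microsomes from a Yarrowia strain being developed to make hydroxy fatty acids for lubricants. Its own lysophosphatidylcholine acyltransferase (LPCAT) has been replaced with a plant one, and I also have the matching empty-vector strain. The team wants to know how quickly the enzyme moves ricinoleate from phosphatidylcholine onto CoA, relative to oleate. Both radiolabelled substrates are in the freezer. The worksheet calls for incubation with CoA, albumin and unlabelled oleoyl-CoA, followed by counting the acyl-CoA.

That worksheet assumes my product survives. Baker's yeast microsomes hydrolyse ricinoleoyl-CoA roughly five times faster than oleoyl-CoA, and albumin shields oleoyl-CoA while doing little for the hydroxy ester. Cold oleoyl-CoA does not rescue it. If Yarrowia behaves similarly, nearly all my transferred ricinoleate will be free acid in the chloroform I was about to discard.

I cannot assume that a different host does the same, so I will first incubate each acyl-CoA with empty-vector microsomes at my working albumin concentration and see how much remains.

In the assay itself, I will keep everything. I will wash the aqueous phase and protein pellet with chloroform, saponify their acyl-CoA, and then acidify, extract, separate and count the fatty acids. The original chloroform phase goes on a thin-layer plate for free acids. For each acyl group, transfer = (acyl-CoA dpm + free acid dpm − empty-vector dpm) / specific radioactivity.

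Could a phospholipase fool me? I will add tubes with the CoA scavenger dithionitrobenzoic acid in excess over thiols. Release that persists there cannot be credited to transfer onto CoA.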